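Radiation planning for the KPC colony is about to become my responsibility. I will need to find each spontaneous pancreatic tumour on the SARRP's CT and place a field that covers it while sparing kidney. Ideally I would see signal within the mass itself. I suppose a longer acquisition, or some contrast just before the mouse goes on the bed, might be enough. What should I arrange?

What I really need is an injection slot on the previous day. More projections will still leave the tumour merging with its neighbours. Intraperitoneal iohexol would give a sound same-day outline of a mass already found by ultrasound, but I want uptake in the tissue.

The liver agent Fenestra LC provides that, given time. At one hour I would see vessels and an uncertain tumour edge, whereas at 24 hours the mass has bright patches.

I will give it intravenously, beginning with the supplier's recommended dose, and acquire the next day at 60 kV and 0.8 mA with 1440 projections. Liver and spleen will light up as well, so I must recognise them by their form and where they lie. I also have to resist automatic thresholding, which could put the duller portions of the cancer outside my field.

The contrast can last six days or longer, so I will inspect it before any repeat dose. My routine will be to inject a day ahead and draw around the entire mass.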